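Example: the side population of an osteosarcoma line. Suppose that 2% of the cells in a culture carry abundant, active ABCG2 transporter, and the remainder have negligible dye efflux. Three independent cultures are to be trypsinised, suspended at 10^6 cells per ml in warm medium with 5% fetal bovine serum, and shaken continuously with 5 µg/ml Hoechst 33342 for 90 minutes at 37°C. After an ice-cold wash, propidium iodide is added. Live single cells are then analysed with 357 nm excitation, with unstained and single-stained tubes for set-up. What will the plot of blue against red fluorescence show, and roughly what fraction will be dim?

The plot will show a bright main population and a small tail, dim in both blue and red, running towards the origin. The tail will hold roughly 2% of live single cells in each culture.

Hoechst enters all the cells and fluoresces strongly on binding DNA. Those without efflux accumulate it and form the main cluster, spread out by their DNA content from G1 to G2/M. Cells rich in ABCG2 export it throughout the warm incubation and stay dim. The ice-cold wash then stops the pump and preserves the difference.

Could poor staining produce dim cells too? That would require some cells to be short of dye or time, but a continuously shaken suspension at this density exposes them evenly, and 90 minutes at 5 µg/ml is normally ample for loading. Gating on live single cells also removes debris and dead cells. Uneven uptake should therefore add very little, and the tail represents the ABCG2-rich cells, about 2,000 in every 100,000 analysed.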